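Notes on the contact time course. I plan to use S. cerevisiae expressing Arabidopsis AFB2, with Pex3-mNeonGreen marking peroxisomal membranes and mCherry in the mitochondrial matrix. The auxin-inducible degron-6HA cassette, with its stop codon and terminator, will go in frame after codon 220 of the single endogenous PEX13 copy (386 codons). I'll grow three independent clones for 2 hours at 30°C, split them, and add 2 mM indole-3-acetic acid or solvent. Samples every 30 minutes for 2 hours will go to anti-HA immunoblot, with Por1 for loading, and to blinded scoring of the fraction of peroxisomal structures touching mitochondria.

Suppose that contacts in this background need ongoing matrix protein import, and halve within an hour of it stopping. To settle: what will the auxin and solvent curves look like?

The time course depends on the cells making functional Pex13 until auxin arrives, so the place to start is the edited gene. The cassette enters after codon 220 and brings its own stop codon and terminator. The product is therefore residues 1 to 220 fused to degron-6HA, and the remaining 166 residues are never translated. No second copy supplies them.

That missing 43% includes the later membrane-associated region and the C-terminal SH3 domain, which binds Pex5 and Pex14. A tag at the natural end might be tolerated, but this truncation is very unlikely to support useful matrix import. The defect starts when the strain is made, many generations before the 2-hour growth period. Given that contacts halve within an hour of import stopping, they will have reached their low level long before the cultures are split.

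Neither readout would necessarily reveal the problem. The cells can grow on glucose without peroxisomal import, and Pex3-mNeonGreen still reaches the membrane remnants left when matrix proteins stay in the cytosol, so there will be puncta to score. The fragment carries HA and the degron, so, if it is stable and accessible to AFB2, its band will fade with auxin while Por1 holds steady. That would look like successful depletion, although the protein removed was already nonfunctional.

The auxin and solvent contact curves should therefore be roughly flat and overlapping, both at the low, import-deficient level from time zero, with no auxin-dependent halving. This would not show that contacts are independent of import. The cassette should be moved to follow codon 386, and the new strain checked for punctate localisation of a PTS1 reporter without auxin and for degradation with it. Only then should the solvent curve stay high while the auxin curve halves within about an hour of Pex13 depletion.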